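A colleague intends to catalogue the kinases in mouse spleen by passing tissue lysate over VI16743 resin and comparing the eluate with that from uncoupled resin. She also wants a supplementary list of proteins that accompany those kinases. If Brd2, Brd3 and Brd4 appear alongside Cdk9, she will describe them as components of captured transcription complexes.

That description would be premature. Chemically varied kinase-inhibitor resins enrich these BET proteins together, most clearly LY294002 resin in human HL60 extracts. For VI16743, enrichment is less certain and bromodomain binding unproven, so spleen needs its own check.

She should run uncoupled resin beside three VI16743 samples containing vehicle, saturating JQ1 or MgATP, then blot for Brd4, Brd2 and Cdk9. Above-background BET signal that JQ1 removes while sparing Cdk9, and that survives Cdk9's removal by MgATP, supports direct binding. Pending those blots, she should list them as putative direct binders that might still arrive indirectly.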